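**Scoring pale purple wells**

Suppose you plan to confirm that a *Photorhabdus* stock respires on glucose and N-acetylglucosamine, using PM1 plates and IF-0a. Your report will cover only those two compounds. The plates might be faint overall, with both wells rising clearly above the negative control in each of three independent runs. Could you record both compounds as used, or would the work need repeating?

Compare each of the two wells with the negative control on its own plate, and score it positive if it is higher in every run. The result described meets that test for both compounds.

Faint plates become a problem when you want to say that *Photorhabdus* cannot use something. It grows and respires poorly in IF-0a, so a usable substrate may leave its well colorless. Claims of that kind call for comparing fluids with matched supplements and trying the complete, supplemented modified M9 recipe.

Your report contains no such claim. It rests on two wells that repeatedly exceed their control, and those count as positives in IF-0a. Whether the fluid inhibits the cells or leaves them short of a nutrient, they have respired on these compounds despite it. Stronger color in another medium would give you the same answer.

Keep the standard protocol and the three runs. State the fluid, temperature and reading time in your methods, show the curves beside their controls, and record glucose and N-acetylglucosamine as used.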